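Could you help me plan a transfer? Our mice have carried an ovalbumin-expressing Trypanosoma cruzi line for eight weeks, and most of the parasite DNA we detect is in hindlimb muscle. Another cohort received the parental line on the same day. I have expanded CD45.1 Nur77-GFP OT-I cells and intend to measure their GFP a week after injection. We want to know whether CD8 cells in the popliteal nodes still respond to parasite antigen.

Reporter fluorescence reflects recent signalling, whereas a division dye keeps a record of the whole week. In chronic infection, expanded cells can show equal GFP with and without antigen at day seven, although complete dye dilution differs about fivefold. Let division decide.

1. Label the expanded cells with CellTrace Violet just before injecting both cohorts intravenously.
2. On day seven, collect popliteal nodes, distant nodes and muscle separately.
3. Identify donors by CD45.1, and set the fully diluted gate on unlabelled host CD8 cells.
4. Calculate the percentage of donors in that gate. For each node type, subtract the parental mean from the ovalbumin mean.
5. Accept antigen dependence if the difference stays positive across independent experiments.

Distant nodes cannot replace the parental cohort, since they may be equally positive despite scant parasite DNA. Divided cells also recirculate, so locating recognition in the popliteal nodes needs an earlier harvest. Evidence for the reporter problem is limited to Toxoplasma, so record GFP too, and trust it if it separates your cohorts.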